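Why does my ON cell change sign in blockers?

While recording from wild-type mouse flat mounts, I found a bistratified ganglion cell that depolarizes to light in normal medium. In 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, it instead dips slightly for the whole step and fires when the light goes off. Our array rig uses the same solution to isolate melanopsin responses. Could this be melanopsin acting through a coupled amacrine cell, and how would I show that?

Best answer: Rule out residual OFF input first by adding 1 μM ACET, a selective GluK1 antagonist. Your DNQX may leave some kainate receptors working, probably on OFF bipolar cells. Light then removes a little ongoing excitation, and its return triggers the burst. Silencing the dominant ON input exposes this. An array could easily miss it because it records only spikes.

On fresh tissue, go from control medium to L-AP4, then add D-AP5 with DNQX, and finally ACET. Each time, give 15-second steps covering about 11 to 13.5 log photons/cm²/s. Compare the lower voltage envelope in the closing five seconds with baseline, and score offset firing separately. Run equally long recordings without ACET to exclude delayed action of the earlier drugs.

A dip that is similar across intensities and mostly vanishes in ACET indicates leakage. Melanopsin typically gives a slow, lingering depolarization that increases with bright light and withstands ACET.

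The evidence covers few cells and other labs' experience is mixed, so let this test decide for your preparation.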